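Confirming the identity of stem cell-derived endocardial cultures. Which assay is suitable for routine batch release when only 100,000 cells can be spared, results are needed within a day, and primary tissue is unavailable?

Use a small RT-qPCR panel, which takes about five hours. Extract RNA from 50,000 cells with a micro column kit and DNase. Measure NFATC1, NPR3, LEPR, GATA4 and NRG1 for endocardial identity, CDH5 for endothelium, CLDN5 for vascular cells, TNNT2 and PDGFRB for other contaminants, and two reference genes. No single marker is specific, so judge the combination, and expect low NPR3 in valve endothelium.

In place of primary tissue, run aliquoted RNA from a functionally validated batch, with vascular endothelium as the negative comparator, plus water and no-RT controls. Set release limits from five to ten good batches.

Because qPCR averages across cells, use the remaining 50,000 for CD31/CD144 flow cytometry with a viability dye. At least 90% double-positive cells is a reasonable starting threshold for endothelial purity. Vascular cells also pass this gate, so consider staining for endocardial (LEPR+ CLDN5−) and vascular (CLDN5+) fractions, first validating antibodies against extracellular epitopes on your line.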